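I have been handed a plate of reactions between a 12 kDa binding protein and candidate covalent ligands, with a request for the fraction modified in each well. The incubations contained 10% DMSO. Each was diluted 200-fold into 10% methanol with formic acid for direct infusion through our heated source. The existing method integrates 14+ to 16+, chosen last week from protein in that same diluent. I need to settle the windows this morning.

My first thought is to ask how much DMSO reaches the needle. At about 5–15% in a heated spray, it can pull the envelope down even when acid has already unfolded the protein, costing two or three charges near 15%. I could not count on its slow evaporation to raise charge. Accounts vary from lab to lab, so at those levels I would check with a matched control and pick the states from that.

Here, though, 10% divided by 200 is 0.05%. Charge generally changes little below about 3%, and I am far under that. The spray solvent is effectively the one used to build the method, so I have no reason to move the windows or scan DMSO concentrations.

I will keep 14+ to 16+ and calculate the positions for free protein and each adduct from m/z = M/z + 1.007, using their average masses. After my normal look at the untreated well's spectrum, I will run the plate and report adduct intensity divided by the sum of adduct and free protein intensities.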